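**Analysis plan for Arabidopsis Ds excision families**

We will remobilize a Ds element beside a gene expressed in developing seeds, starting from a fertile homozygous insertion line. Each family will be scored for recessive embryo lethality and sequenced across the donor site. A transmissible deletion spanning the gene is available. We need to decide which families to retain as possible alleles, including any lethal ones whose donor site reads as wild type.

No lethal family will be excluded on its donor-site read, which leaves the flanks unexamined. At one Drosophila P-element insertion, apparently precise lethal excisions can be alleles and carry tiny indels 1–2 kb away. For Ds, we treat this as an untested risk.

We will cross carriers and the parental line to deletion heterozygotes and score seed abortion. If both complement, we will map elsewhere. If only the excision fails, we will retain the family, sequence the entire gene and flanks against the parent, and record independently confirmed differences as candidates.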